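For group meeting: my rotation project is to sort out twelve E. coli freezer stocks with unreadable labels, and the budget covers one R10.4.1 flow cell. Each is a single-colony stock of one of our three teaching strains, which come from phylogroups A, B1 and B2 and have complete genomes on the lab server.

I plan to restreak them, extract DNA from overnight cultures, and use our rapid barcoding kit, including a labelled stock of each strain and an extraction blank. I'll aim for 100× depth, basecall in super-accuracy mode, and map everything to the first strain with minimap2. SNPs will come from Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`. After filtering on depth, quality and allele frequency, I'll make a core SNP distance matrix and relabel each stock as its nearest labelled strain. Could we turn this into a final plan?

With only one flow cell, we need the samples to fit. Fifteen genomes of about 5 Mb at 100× come to 7.5 Gb, and the blank should take almost nothing. That is realistic for a healthy flow cell, although rapid barcodes rarely share reads evenly. If one stock got only a fifth of its share, would we lose it? Almost certainly not, because strains from A, B1 and B2 differ at tens of thousands of core positions, and 20× would reveal plenty of them. A weak barcode could shrink the shared core after depth filtering, but even a small fraction of the genome would separate these three.

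Mapping everything to the first strain will lose accessory genes and some divergent regions from the other two. That could shorten the distances a little, but it has no plausible way of making a B2 stock look like A. Methylation-related basecalling errors are likewise tiny beside the real differences, and the labelled stocks pass through the same pipeline. The Clair3 flags suit a haploid genome with bacterial contig names.

Could the nearest-strain rule force a wrong label? It could if a tube held a mixture or a fourth strain, but these are single-colony stocks of three known candidates, and we are restreaking them. A stranger would also stand out in the matrix as distant from all three controls. A few misassigned reads should fall below the allele frequency filter, and the blank will show gross contamination. Using all three complete genomes as references would very likely just give us the same answer again.

We can make this the final plan as written: restreak, extract, run the sixteen barcodes together, and relabel from the core SNP matrix. We should expect each unknown to sit close to zero from one labelled strain and far from the other two.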